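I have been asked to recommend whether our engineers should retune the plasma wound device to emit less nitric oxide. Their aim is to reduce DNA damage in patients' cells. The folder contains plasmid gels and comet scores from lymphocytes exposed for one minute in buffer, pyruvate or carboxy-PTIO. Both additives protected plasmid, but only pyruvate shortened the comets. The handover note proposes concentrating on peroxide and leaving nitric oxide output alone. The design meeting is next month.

That proposal assumes the plasma caused the tails on the carboxy-PTIO slides. Yet the compound can by itself push lymphocytes to about 60% visually scored damage, where they stay after exposure. Plasmid would give me no warning, since it has no metabolism, membranes or nucleases. The figure rests on one laboratory's work, the mechanism is unknown, and some other cells and assays show no harm or even benefit. I have to test our cells.

1. Above all, I need unexposed lymphocytes with each scavenger and each solvent, alongside buffer and a positive control. I will copy the original concentrations, embedding, incubation time and temperature.

2. If anything exceeds buffer by more than replicate variation, I will dilute it or incubate more briefly, then recheck plasmid protection. A scavenger with no harmless, effective condition gets replaced.

3. I will expose scavenger and matched vehicle groups for several durations, including zero, in three or more independent experiments, staying below the scoring ceiling. This also matters for pyruvate, whose protection fades with longer exposure.

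4. I will look at raw curves first. One that begins high and stays level points to reagent damage. One that begins normally and climbs more slowly shows protection. Only if it tracks the vehicle throughout will I consider poor uptake, depletion or an uninvolved target.

5. Given low, similar baselines, I will calculate protection as 1 − (S − S₀)/(V − V₀). S and V are exposed scores with scavenger and vehicle, and S₀ and V₀ are their unexposed counterparts. I cannot correct a toxic reagent this way, because its flat curve would read as perfect protection.

6. Since scavengers usually have several targets, I will verify each attribution, including peroxide, by direct measurement or with a chemically unrelated compound.

If the scavenger-only control is still missing or high by the meeting, I will tell the engineers that nitric oxide's cellular role is undetermined, that reagent damage is a possible or observed confounder, and that the gels describe only naked DNA. This folder cannot yet justify leaving the output alone.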